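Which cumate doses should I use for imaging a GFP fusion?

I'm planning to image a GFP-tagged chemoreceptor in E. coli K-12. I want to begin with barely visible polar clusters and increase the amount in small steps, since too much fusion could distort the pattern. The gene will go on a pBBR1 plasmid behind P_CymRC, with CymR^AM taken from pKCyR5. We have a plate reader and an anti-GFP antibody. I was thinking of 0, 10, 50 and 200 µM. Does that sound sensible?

Best answer: Change the repressor before you settle on doses. CymR^AM carries S110G and A171V, which raise uninduced expression and together compress the titration range. You could have more fusion than you want at zero, followed by a large jump at your first dose. Using less cumate would do nothing about the starting level.

1. Restore both serine 110 and alanine 171 by site-directed mutagenesis, and confirm the edits by sequencing. Leave P_CymRC and the rest of the codon-optimized repressor gene alone. This version, CymR^GV, has a broader dose response. It also leaks less than the canonical circuit, so going back to that older cassette would give up some tightness.

2. Set up the evolved and reverted GFP constructs in your imaging strain, with three cultures per condition.

3. Dissolve cumate in ethanol and prepare a series such as 2.5, 5, 10, 25, 50, 100 and 200 µM. Include ethanol alone, and give every culture the same ethanol volume.

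4. Grow for 24 hours at 37°C in LB containing 0.5% NaCl. Read fluorescence and OD600, including medium blanks.

5. Calculate expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600). Plot the ethanol-only values too, because subtracting them would hide the baseline you care about.

6. Where fluorescence is close to background, use your antibody to compare the constructs on a blot. Even the revertant makes a little protein without cumate, so faint clusters in that sample would be no surprise.

7. Choose the revertant if it is tighter and gets bright enough. Otherwise, take whichever construct has the dose range you need. If both make too much fusion uninduced, try a single chromosomal copy and measure again, as integration hasn't been shown to cut the leak, or move to another system.

If you can't run the comparison, go with the revertant. Image the ethanol-only cells first, then work upward and use the lowest dose that shows clear clusters.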